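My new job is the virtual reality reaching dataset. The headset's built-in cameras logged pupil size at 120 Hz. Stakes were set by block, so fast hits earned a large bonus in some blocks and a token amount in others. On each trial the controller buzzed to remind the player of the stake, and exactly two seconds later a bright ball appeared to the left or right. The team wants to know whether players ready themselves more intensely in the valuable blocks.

My first instinct is to take average size late in the wait, minus size before the buzz. But players know when the ball is coming and probably save their effort until then. Given the pupil's delay, hardly any extra width may have accumulated, and I could wrongly conclude that stakes don't matter. The steepness of the rise should reveal a difference sooner, whichever camera records it.

So I'll pool all blocks, find where the last upswing begins, and lock that start before comparing stakes. I expect about −700 ms relative to the ball. Ordinarily I would continue to +300 ms, but a bright ball could constrict the pupil, so I'll cut at +200 ms.

For each player's cleaned average at each stake, I'll divide the covariance of size and time by the variance of time, using seconds. Those slopes are my main comparison, with size reported alongside.

I can't assume these timings transfer to a headset. I'll check that the upswing looks straight and that slightly different cuts leave the same condition ahead.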